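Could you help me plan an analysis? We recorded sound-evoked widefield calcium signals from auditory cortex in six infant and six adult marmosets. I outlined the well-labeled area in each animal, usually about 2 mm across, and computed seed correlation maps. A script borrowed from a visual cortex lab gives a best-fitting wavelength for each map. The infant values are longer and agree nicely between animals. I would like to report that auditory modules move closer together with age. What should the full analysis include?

First find out what the script returns from your outlines alone. A wavelet search always picks a wavelength. If infant cortex responds as one broad sheet, the masked map is a plateau whose edges can pull the fit toward long values. Similar outlines would then explain the agreement between animals.

1. Filter broadly, for example passing 0.05–3.2 mm, since narrow filters can create ripples. Look for repeating patches and plot correlation against distance. Modules give a dip and rebound, while widespread activity gives a steady decline.
2. Fit Morlet wavelets to maps from a grid of seeds, using k = 7, 24 orientations and 0.005 mm steps across a range bracketing the expected spacing. Average the best local wavelengths per marmoset.
3. Run the decisive control. Fill each marmoset's outline with a constant correlation and fit it identically. If the script subtracts the mean, substitute a smooth, nonperiodic decay with matched noise. Evidence on the size of this artifact is limited, so you need your own values.
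4. Within each age, compare real and null wavelengths with a paired test across animals. Report both, with the confidence interval of their difference.
5. Apply the infant outlines to clearly modular maps. If the known spacing survives, those outlines can reveal comparable modules.
6. Compare spacing across ages only if both groups show repeating patches and depart from their nulls. Otherwise, write that modular spacing could not be established in the failing group, however significant the age difference looks.

Matching the null would not prove that infants lack modules. Their spacing might coincide with it, or broad activity might hide them. Two-photon imaging can help distinguish intermingled responses from widespread coactivation, which gives high correlations both for cells under 100 µm apart and for cells 300–400 µm apart. Keep your conclusion to sound-evoked activity, because spontaneous activity may be organized differently.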